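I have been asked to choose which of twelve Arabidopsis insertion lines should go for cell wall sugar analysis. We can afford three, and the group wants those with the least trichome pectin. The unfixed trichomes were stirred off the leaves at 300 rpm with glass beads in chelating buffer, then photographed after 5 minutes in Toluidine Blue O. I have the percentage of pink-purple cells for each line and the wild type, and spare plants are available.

These percentages arise from two things: the acidic pectin in the wall, and how readily dye reaches it. Vortexed trichomes mostly colour within 5 minutes, probably because they are injured, but stirred ones stay largely pale and need about an hour. My lowest scorers could simply be the least damaged, so I cannot rank them yet. Counting only coloured cells or broken ends would again select for damage.

I will release every line identically, mix 20 µL of rinsed suspension with 20 µL of 0.02% (w/v) aqueous dye, and leave the closed tubes for 60 minutes in the dark at room temperature. The evidence for that time is only qualitative, so first I will sample wild type and a few contrasting lines at 5, 30, 60 and 120 minutes, with vortexed cells as a dye control. I will adopt one time at which all have levelled off.

Then I will divide pink-purple counts by all trichomes examined. Lines that remain pale get a Ruthenium Red check before I nominate three.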